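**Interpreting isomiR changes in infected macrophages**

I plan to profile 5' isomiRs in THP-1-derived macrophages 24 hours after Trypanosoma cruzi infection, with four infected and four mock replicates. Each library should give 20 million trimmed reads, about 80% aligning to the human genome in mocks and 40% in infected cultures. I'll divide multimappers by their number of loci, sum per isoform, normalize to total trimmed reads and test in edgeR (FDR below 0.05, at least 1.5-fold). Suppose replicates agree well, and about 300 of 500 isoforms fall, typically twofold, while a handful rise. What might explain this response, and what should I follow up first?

The alignment rates are the first thing I would look at. Besides infecting the cells, the parasites bring their own RNA, including abundant tRNA and rRNA fragments that are extracted, ligated and sequenced with the host's. Your mocks give 16 million human reads and your infected cultures give 8 million. Dividing both by 20 million makes an unchanged human isoform appear to fall twofold, exactly the size you describe. Replicates will agree because they share the dilution, and it clears your 1.5-fold threshold. TMM scaling in edgeR would largely remove it, but total trimmed reads alone will not.

Infection could really suppress microRNA production, but dilution already predicts the whole typical decline, leaving little for that mechanism to explain. Many of the remaining 200 isoforms may simply have too few counts to reach significance.

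The handful that rise could be truly induced, by about threefold or more after correction. They could also be short parasite fragments that happen to align to human sequence, which dividing multimappers among human loci would not remove.

The broad fall is most likely a normalization artefact, so follow that up first. Align to a combined human and T. cruzi reference, confirm that the missing reads are parasite-derived, and set aside reads matching both. Then rerun edgeR using human microRNA counts as library sizes, with TMM. I expect most of the 300 decreases to disappear. For altered 5' processing, compare each isoform's share of its parent microRNA, and pursue the changes that survive. Establishing a real global loss would need spike-ins added per host cell.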